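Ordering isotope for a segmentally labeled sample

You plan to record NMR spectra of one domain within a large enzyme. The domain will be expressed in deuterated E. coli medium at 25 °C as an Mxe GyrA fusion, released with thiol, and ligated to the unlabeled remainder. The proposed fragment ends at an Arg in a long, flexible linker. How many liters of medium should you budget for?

First pilot several junctions in unlabeled medium, comparing Gly with the native residue. Total expression can overstate your supply, because Arg, Lys and Gln junctions often lose about half the fusion to cleavage inside the cells. Gly gives good fragment yields despite its poor reputation with this intein. This pattern comes from flexible linker sites in one protein and may reflect position rather than residue. Labs report differing results, so check yours. Ligate and assay each candidate, then budget from the junction giving the most functional product per liter.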